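If you watch only the end of a chain of events, you will undercount how often the beginning happens.

Take an adenovirus used against cancer. You add it to mouse tumour cells and see no reporter fluorescence, no new virus and no killing. Did it get in? It may well have, because infection can halt once the early genes are expressed.

Or take an enzyme that activates amino acids. The customary test detects a radioactive label carried into ATP by the reverse reaction. A functional enzyme can give nothing, probably because it works almost entirely forwards. The mechanisms differ, but each test requires a step that real activity can omit.

Now let's turn to seafood.

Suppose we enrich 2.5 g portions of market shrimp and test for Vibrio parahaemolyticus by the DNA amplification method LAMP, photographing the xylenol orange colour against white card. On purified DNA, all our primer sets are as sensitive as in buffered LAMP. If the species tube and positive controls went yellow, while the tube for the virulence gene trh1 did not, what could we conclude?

We are watching the last link again, so an earlier one may go unseen. Making DNA is our viral entry, our forward reaction. Driving the pH below 6.7 is the further step. A weak reaction can do the first alone, and we would wrongly declare trh1 missing.

We can say only "not detected by colour, unconfirmed". In shrimp extract, one primer set can amplify invisibly while the others work, and purified DNA won't warn you. Retest that extract by qPCR or buffered LAMP. A gel may reveal hidden product, though a blank gel settles less. Before trusting colour alone, spike target-free shrimp with 1 to 10,000 CFU per portion, enrich, and compare the readouts target by target. Keep confirming negatives for any whose colour limit is worse.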